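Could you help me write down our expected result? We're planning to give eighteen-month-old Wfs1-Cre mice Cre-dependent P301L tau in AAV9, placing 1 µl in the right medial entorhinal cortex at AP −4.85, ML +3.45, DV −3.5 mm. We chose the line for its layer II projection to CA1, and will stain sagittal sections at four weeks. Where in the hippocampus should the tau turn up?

Your prediction rests on a selective tool staying selective under new conditions. Such reputations come from a limited set of tests, and a change of setting can bring untested targets within reach. An antibody that seems to recognise only the enzyme PKM2 on a blot can also capture its relative PKM1 from native extracts, so their partners get confused. Your mechanism would be different, but the gap in validation is similar.

Your injection may reach Wfs1 cells beyond the CA1-projecting group, possibly stellate cells supplying the dentate gyrus, although their role is unproven. I'd therefore suspect some dentate tau, which you might misread as Cre leakage.

The line alone doesn't confine spread to CA1. With 700 nl of AAV2/6 at your AP and ML, DV −3.3 is CA1-selective, while −3.7 gives dentate spread and weaker CA1 labelling. Two sites can't tell us what happens between them, and your age, volume and serotype all differ.

Run a Cre-dependent AAV9 reporter at −3.3, −3.5 and −3.7 in old mice, using your intended volume. Co-stain for Wfs1 and reelin, and compare terminals in CA1 stratum lacunosum with those in the dentate molecular layer. Predict CA1-selective spread only for a depth whose axons spare the dentate.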